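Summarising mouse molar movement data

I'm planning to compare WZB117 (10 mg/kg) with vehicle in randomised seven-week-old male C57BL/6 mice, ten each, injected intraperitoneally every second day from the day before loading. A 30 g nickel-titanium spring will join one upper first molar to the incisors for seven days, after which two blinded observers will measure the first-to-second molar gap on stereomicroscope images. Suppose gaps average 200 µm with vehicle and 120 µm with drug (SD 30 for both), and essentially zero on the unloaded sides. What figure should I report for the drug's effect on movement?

Let's follow the ligament cells around that first molar. They meet the drug a day before loading. When the spring goes on, the tooth shifts within its socket, squeezing them on one side and stretching them on the other. Over the next few days they recruit osteoclasts, bone is resorbed, and the tooth advances. Drug levels probably dip between injections, so we might wonder whether the cells have recovered by the time we measure. But the gap accumulates over the whole week, and any recovery between doses is simply part of this regimen's effect.

Next we take the spring off, and the compressed ligament can push the tooth back a little before imaging. Could that create our difference? Recoil is plausibly a few tens of micrometres at a rough estimate, and both groups experience it. We would need an extra 80 µm in the treated mice alone, which is implausible with the same handling. Relapse through remodelling needs a living animal and much more time than a terminal dissection allows.

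We might also ask whether some of the gap was already there or opened with growth. The unloaded sides answer that: their contacts remain closed, so we have no baseline to subtract and can compare the loaded gaps directly.

So we report that WZB117 reduced seven-day tooth movement, measured as the intermolar gap, by 40%, from 200 to 120 µm. The difference is 80 µm with a standard error of about 13.4 µm, giving a 95% confidence interval of about 52 to 108 µm. For the percentage reduction, the interval is roughly 27% to 51%.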